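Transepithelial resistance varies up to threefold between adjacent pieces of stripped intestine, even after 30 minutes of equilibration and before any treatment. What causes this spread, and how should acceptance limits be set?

Most of that spread probably comes from stripping and mounting. Small tears and crushed edges create leaks, especially with small apertures, while uneven stretch and residual muscle change resistance further. Peyer's patches add real biological variation. Avoid them, mount with consistent light tension, and keep waiting pieces in cold oxygenated buffer.

Check the equipment first, because small intestine can have less resistance than the bathing fluid. Blank each chamber at 37 °C, clear bubbles and keep electrode positions fixed. If outliers follow a chamber across runs, suspect the hardware. Low resistance with high fluorescent dextran flux indicates damage, while high resistance suggests folds, residual muscle or bubbles. If readings still drift, equilibrate for 45 to 60 minutes.

Set limits separately for each species and segment, using about 30 untreated pieces from at least five or six animals. Log transform the resistances, start with the median plus or minus 2.5 robust standard deviations, and raise the lower limit if marker leakage begins above it. Also require less than about 10% drift over 15 minutes, and confirm viability with forskolin at the end.

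Apply exclusions before dosing, balance treatments across baseline resistance within each animal, and express responses relative to each piece's baseline. A twofold spread may remain with good technique, so mount spares.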